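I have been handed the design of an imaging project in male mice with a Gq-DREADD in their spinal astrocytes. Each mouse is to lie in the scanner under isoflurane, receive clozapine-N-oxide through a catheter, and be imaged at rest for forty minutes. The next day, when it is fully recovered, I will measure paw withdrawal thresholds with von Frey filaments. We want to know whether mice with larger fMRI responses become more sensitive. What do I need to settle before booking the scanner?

A flat correlation could lead me to report that the imaging response is unrelated to sensitivity, when my dosing procedure might have left no sensitivity to explain. Male rats with this kind of astrocyte activation become mechanically hypersensitive if dosed awake. If they are dosed untouched under deep isoflurane lasting just another 10–15 minutes, their thresholds stay unchanged after they wake. Waiting until tomorrow is therefore no safeguard, and neither is scanning every group identically.

Mice at scanning depth could respond differently, so I need a small pilot first. I will take baseline thresholds in DREADD and control-vector mice, then give all of them clozapine-N-oxide, either awake and free to move or in a mock scan with the full anesthetic schedule. I will compare changes from baseline at about 1.5 and 4.5 hours, adding 24 hours because that is my real endpoint.

If next-day hypersensitivity survives the mock scan, I will book the study as proposed. If it appears only with awake dosing, I will collect behavior after a separate awake dose and describe the correlation as one between two sessions.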